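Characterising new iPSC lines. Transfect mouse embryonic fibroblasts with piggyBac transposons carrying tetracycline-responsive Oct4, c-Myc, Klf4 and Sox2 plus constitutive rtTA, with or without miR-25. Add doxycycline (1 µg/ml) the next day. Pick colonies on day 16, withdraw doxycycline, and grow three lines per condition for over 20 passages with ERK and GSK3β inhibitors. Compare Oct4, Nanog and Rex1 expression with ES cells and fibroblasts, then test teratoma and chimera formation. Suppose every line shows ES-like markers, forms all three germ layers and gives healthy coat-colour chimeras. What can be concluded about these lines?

The main question is whether the stem cell state belongs to the cells or is still being imposed on them. The transposons remain integrated and rtTA is constitutive, so the tetracycline-responsive promoters could leak without doxycycline. Leaky expression might support self-renewal, and an Oct4 assay that does not distinguish transgenic from endogenous transcripts would count both.

To change the conclusion, however, that leak would have to approach the level needed to sustain pluripotency, in all six lines, for over 20 passages. Uninduced expression is normally a small fraction of induced expression, and any residual doxycycline would have been diluted away long before. Nanog and Rex1 were not supplied as transgenes, so their expression reflects the cells' own genes. The functional tests are stronger still. Substantial continuing expression of the four factors tends to obstruct differentiation and disturb development, whereas these cells form all three germ layers and contribute to healthy animals. Some trace expression is possible, but it is an unlikely explanation for these results. Transgene-specific RT-PCR could measure it if a claim of silencing is wanted.

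The ERK and GSK3β inhibitors might also seem to be propping up the phenotype. They are standard support for mouse ES cells, though, and the cells leave that medium behind in both teratomas and embryos, so the inhibitors cannot account for the developmental potential.

The lines can therefore be regarded as stably reprogrammed, doxycycline-independent, pluripotent iPSCs, whether made with or without miR-25. In the three lines tested, including miR-25 was compatible with pluripotency and somatic chimera contribution. The results do not show that it improves reprogramming efficiency or line quality. Germline competence would require breeding the chimeras, and the lines are not transgene-free unless the transposons are excised.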